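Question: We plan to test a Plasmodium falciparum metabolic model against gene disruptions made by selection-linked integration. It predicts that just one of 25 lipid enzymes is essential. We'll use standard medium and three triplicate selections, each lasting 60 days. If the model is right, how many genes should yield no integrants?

Best answer: You're looking for one oddity among many ordinary cases, and each ordinary case is another opportunity for error. In plant families, software that occasionally misreads an invariant site as heterozygous can report thousands of nonexistent variants.

Your 24 dispensable genes offer those opportunities. The technical failure rate is poorly pinned down, but is around one in six, and replicates share any construct or locus problem. So expect about five blanks, four of them non-essential. You could wrongly reject a correct model.

Score each blank as "undetermined", never "likely essential". Check for published, verified knockouts and test the remainder by DiCre excision, with PCR confirmation and about four cycles alongside mock controls. Count an unexpected blank against the model only if that inactivation stops proliferation.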